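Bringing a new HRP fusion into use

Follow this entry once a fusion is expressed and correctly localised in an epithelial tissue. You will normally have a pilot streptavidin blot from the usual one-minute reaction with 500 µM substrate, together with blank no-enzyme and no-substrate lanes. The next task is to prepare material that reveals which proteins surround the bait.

1. Stain bait and biotin together and compare their peaks through the full tissue thickness. The usual reaction can chiefly mark matrix micrometres away, even with blank control lanes, because remote labelling uses the same ingredients.
2. Include a bait located far from matrix. A basal fusion would conceal the error.
3. Run 500, 50, 40, 20 and 10 µM substrate, each with 30 minutes of loading and one minute in 1 mM peroxide. This is the decisive adjustment, as making fewer radicals keeps labelling closer to its source. Stopping at 15 seconds is another option.
4. Score cells using R = (bait-domain intensity − background) / (matrix intensity − background). Accept a high R with aligned peaks and dependable signal, because brightness alone can reward matrix labelling.
5. Repeat the series whenever the compartment or sample preparation changes, since the working dose can shift severalfold.
6. Confirm the chosen recipe under the microscope before harvesting. These doses derive from imaging in a single tissue and may not suit yours.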